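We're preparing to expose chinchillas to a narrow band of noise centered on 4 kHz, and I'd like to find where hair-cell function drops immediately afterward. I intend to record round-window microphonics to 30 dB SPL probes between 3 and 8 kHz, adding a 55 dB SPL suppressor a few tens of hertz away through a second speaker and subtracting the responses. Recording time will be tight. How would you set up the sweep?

Widen the spacing. Yours leaves a residual about 18 dB below the response to a 4-kHz probe alone, whereas a suppressor at 2.1 times that probe gives about 10 dB more signal.

Keep your levels, sweep the suppressor from 3 to 8 kHz, and divide each frequency by 2.1 for the probe. Subtract as vectors, repeat each condition, and require baselines more than 6 dB above noise, taken as half the difference between repeats.

The residual reflects the suppressor's place, so a probe axis would be about an octave off. Plot the post-exposure losses against suppressor frequency.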